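A binding test can fail because it contains only the two molecules of interest, when a third normally completes the contact or steadies their shape.

Consider nanobodies, small antibody fragments selected against a purified receptor. Some bind that receptor on cells only when a particular drug is added, possibly because leftover drug shaped their selection. Screening without it labels them non-binders. The general point is that a negative result may reflect what was absent from the test.

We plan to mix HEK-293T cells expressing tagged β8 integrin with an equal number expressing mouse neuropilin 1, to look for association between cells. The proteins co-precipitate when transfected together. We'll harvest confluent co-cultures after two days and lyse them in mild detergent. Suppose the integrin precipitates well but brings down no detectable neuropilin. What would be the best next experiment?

The mix offers just one participant on each side, so any binding that needs a third will be missed. Match the parts:

- The receptor corresponds to the integrin.
- The nanobody corresponds to the neighbour's neuropilin.
- The drug corresponds to neuropilin in the integrin's own membrane.

Concluding that the proteins associate only within a cell would therefore be premature. For this pair, qualitative evidence shows that capture between cells depends on the bait cell also being given the partner.

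Restore it, but note where the match ends: a drug cannot be mistaken for a nanobody, whereas your two neuropilins can be confused. Co-transfect the bait cells with human neuropilin, leave the mouse version in the neighbours, and blot with a mouse-specific antibody. Repeat the original mix alongside. Look for mouse signal per recovered integrin above empty-vector-neighbour and combined-lysate controls, with the no-bait control clean.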